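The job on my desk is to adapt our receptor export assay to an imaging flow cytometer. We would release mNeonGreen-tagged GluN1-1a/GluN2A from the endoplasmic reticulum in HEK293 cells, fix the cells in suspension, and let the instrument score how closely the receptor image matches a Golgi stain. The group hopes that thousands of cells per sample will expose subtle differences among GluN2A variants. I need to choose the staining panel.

I should build the panel around surface staining at 60 minutes. In fixed HEK293 cells, rat GluN1-1a/GluN2A reaches the surface in about that time without detectably piling up in the GM130-marked Golgi. Collecting more cells won't make the similarity score useful if normal export doesn't move it.

Other labs don't all get the same answer, and I'm changing instruments, so my first run will follow wild type at 0, 15, 30 and 60 minutes. I'll split each sample between a permeabilized Golgi stain and an unpermeabilized surface stain. GluN1/GluN3A will tell me whether the cytometer can see Golgi accumulation. A flat control, or no surface arrival, means fixing release or staining first. The Golgi score earns a place only if it rises for our own receptor.

The tag is extracellular, so anti-mNeonGreen with a far-red secondary will label delivered receptors on intact cells. Every variant also needs a tube without ligand. I'll order those antibodies and make the main output background-subtracted far-red signal over native green, normalized to released wild type.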